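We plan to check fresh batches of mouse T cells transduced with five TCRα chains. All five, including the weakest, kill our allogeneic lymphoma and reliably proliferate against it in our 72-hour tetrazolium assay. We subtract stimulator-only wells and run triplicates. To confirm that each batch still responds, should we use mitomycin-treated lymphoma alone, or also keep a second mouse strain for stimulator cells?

You might worry that the lymphoma itself reduces the dye, but your stimulator-only wells account for that.

Your plan also resembles one that judges an activity by a later response. That goes wrong when some active samples can't produce the response. Among uncharacterized TCRα chains, many that confer killing give no measurable proliferation against the tumor, possibly for lack of costimulation. Discovery screens therefore need splenocytes of the tumor's MHC haplotype as well.

Here, though, every chain is already known to register, so there is no silent class to overlook. Use the lymphoma alone. Plate 50,000 treated cells with 100,000 responders, read at 72 hours, and compare each batch with its usual backgrounds and vector-only cells.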